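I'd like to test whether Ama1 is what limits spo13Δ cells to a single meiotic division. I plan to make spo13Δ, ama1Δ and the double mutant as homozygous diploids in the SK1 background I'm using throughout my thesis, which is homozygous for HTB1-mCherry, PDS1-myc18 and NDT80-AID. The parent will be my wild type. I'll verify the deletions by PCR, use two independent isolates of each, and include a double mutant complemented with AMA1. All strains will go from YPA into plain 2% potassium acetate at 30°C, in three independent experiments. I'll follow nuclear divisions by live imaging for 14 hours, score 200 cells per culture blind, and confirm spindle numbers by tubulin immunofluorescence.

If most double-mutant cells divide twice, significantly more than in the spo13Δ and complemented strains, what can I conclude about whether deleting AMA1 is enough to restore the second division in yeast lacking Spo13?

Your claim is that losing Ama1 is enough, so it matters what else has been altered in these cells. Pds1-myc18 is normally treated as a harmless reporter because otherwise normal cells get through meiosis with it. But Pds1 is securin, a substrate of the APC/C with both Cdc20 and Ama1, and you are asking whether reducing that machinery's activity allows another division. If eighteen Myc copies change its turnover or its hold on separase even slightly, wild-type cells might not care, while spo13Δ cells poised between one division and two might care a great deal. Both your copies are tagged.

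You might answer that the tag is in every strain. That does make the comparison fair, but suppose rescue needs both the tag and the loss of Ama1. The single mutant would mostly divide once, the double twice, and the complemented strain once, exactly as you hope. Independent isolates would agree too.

Does the same argument apply to NDT80-AID, even in plain acetate? Leaving out auxin prevents induced degradation, but every Ndt80 molecule still carries a tag that could lower its abundance or activity. Ndt80 drives expression of AMA1, the cyclins and CDC5, so a shortfall could shift much of the machinery that decides whether cells divide again. Your parent might tolerate that while spo13Δ cells are pushed toward a second division. This is a serious risk, and complementation cannot expose it.

Your predicted result would therefore show that deleting AMA1 promotes a second division in this tagged background, without establishing that the deletion is enough. Make spo13Δ and the double mutant with untagged NDT80, using untagged PDS1 too to settle the securin concern, and keep the histone marker for imaging. Score them beside the tagged strains. If the double mutant still divides twice while the single divides once, you can credit the deletion. If rescue disappears, report it as a joint effect of losing Ama1 and the tagged background.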